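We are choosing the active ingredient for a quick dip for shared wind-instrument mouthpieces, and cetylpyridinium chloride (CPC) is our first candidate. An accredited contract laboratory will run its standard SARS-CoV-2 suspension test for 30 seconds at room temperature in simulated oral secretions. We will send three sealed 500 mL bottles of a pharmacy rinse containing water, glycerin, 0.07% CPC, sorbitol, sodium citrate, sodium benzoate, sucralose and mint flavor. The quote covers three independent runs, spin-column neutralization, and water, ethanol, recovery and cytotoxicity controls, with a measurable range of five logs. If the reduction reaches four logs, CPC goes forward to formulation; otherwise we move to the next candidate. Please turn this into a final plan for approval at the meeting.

Our decision is about CPC, but the virus will meet a finished rinse, so we need to know how much of that 0.07% is available to it. CPC is a positively charged surfactant that works by entering the viral envelope. Glycerin, sorbitol and sucralose are uncharged and should leave it largely alone, and losses to the walls of a 500 mL bottle should be small. Benzoate and citrate, however, can associate with it and favor micelles, as can mint oils. The label could therefore be accurate while the free CPC is too low for four logs in 30 seconds. We can't tell how large that effect is, but none of the quoted controls would reveal it, and we would discard a good ingredient because of someone else's recipe.

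In the test tube, the simulated secretions will bind some more. That is a fair challenge, since used mouthpieces carry saliva too. The column could then trap virus and mimic killing, but the recovery control covers that. CPC could also slip through, although harm to the cells would show in the cytotoxicity control, and continued killing should be limited once the eluate is diluted. The five-log range is enough for our threshold.

A pass would thus be reasonably convincing, since nothing else in the bottle is likely to act so quickly. A failure is the result we couldn't interpret, and our rule makes it final.

For the meeting, we propose the quoted test with one added arm: 0.07% CPC freshly dissolved in purified water, tested alongside the rinse in three runs with the same secretions and controls. CPC goes forward if either arm reaches four logs, and we move to the next candidate only if both fall short. If only the plain solution passes, formulation should start from that rather than from the pharmacy recipe.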